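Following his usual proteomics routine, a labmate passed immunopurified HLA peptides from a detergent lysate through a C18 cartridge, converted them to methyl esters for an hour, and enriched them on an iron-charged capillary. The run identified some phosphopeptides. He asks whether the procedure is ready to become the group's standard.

Change the cleanup before adopting it. C18 may discard hydrophilic ligands and concentrate polymers and detergent, which mask the survivors during electrospray. He should substitute hydrophilic interaction chromatography, loading and washing a polyhydroxyethyl aspartamide tip in 90% acetonitrile/20 mM ammonium formate at pH 3, then eluting in 50% acetonitrile/0.2% acetic acid.

His routine also leaves DNA that can obstruct the capillary, so the lysate needs Benzonase (100 U/mL) with MgCl₂ (2 mM). Finally, an hour of esterification encourages side reactions. Two rounds of 15 minutes are enough.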